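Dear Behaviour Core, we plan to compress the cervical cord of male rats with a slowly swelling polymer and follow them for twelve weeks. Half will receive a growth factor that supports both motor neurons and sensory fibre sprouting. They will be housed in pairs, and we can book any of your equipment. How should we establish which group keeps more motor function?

Your treatment reaches two systems, and both influence movement. When a measure has a second input, groups differing in that input can seem to differ in the first. In brain imaging, for instance, enlarged fluid cavities may both dilute spinal fluid proteins and contaminate scans, mimicking a link between those proteins and tissue damage.

Here the second input would be pain. If sprouting makes paws tender, our walkway could make your treated rats look weaker.

Compressed mice can retain more motor capacity yet take shorter, wider steps, probably through guarding, so gait can rank groups backwards. In rats this is a suspicion to check. Accompany gait recordings with von Frey and tail flick tests at baseline and fortnightly, including shams, using filaments suited to rats. Judge capacity by endpoint swimming, which unloads the paws, and rotarod. Postpone all rotarod training until then, since it might act as rehabilitation. If the more sensitive rats walk worse but perform better, suspect guarding.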